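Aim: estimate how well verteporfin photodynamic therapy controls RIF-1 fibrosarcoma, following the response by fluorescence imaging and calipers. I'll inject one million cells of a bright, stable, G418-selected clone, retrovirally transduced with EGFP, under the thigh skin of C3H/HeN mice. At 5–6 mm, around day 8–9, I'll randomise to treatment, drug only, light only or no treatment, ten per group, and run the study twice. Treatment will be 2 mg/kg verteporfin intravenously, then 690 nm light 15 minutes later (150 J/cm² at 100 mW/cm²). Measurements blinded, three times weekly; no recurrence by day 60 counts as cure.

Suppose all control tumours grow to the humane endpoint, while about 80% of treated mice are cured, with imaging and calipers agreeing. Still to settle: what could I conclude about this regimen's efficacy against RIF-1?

I'm wondering what kills the last surviving cell. A 5–6 mm tumour holds roughly tens of millions of cells, so even 99.9% killing leaves tens of thousands. RIF-1 is weakly immunogenic and can regrow from small numbers, which makes lasting cure much harder than initial shrinkage.

This clone, however, carries abundant foreign EGFP, and possibly a foreign resistance protein, in immunocompetent mice. Eight or nine days is enough to begin priming T cells, and photodynamic therapy then releases antigen amid strong inflammation. A response too weak to stop a large growing tumour could readily clear the remnant. Progressive control tumours therefore don't reassure me, and agreement between imaging and calipers only confirms that the tumours went away. Since cure depends on so few survivors, this effect could account for most of the 80%.

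Could EGFP alter the light dose instead? It absorbs essentially nothing at 690 nm, so I'd dismiss that. Selecting one clone could change sensitivity, but added antigenicity is my stronger suspicion.

I could conclude that the regimen cures about 80% of mice bearing this EGFP clone, but I couldn't transfer that figure to RIF-1. I'd expect parental tumours to regress and then mostly recur. I'd add size-matched, unlabelled RIF-1 treatment and control groups, follow them by calipers, and take the efficacy estimate from those. Treating the EGFP clone in CD8-depleted mice would test the immune explanation.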